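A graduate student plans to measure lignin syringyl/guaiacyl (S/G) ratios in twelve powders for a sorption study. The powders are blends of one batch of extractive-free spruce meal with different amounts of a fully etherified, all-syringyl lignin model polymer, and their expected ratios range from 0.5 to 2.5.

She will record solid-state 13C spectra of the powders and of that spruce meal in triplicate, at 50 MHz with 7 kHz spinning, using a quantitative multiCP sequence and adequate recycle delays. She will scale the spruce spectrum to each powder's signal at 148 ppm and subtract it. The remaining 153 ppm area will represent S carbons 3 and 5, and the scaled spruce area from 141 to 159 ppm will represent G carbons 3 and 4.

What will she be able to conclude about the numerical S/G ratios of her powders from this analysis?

The subtraction rests on two assumptions: that the spruce spectrum has the same guaiacyl pattern as the powders, and that the signal at 148 ppm belongs to guaiacyl units. The first holds because every blend contains the same batch of meal. The second would fail in a natural hardwood, where syringyl units with free phenolic groups put carbons 3 and 5 near 148 ppm. Her polymer is fully etherified, however, so those carbons lie near 153 ppm, while its carbons 1 and 4 lie below about 140 ppm.

Could the edge of the 153 ppm peak still reach 148 ppm? A roughly Gaussian line 3 to 4 ppm wide retains about 1% or less of its height 5 ppm away. In the richest blend, where that peak might stand six times taller than the guaiacyl signal, this would lower the ratio by anything from almost nothing to about a tenth. That is modest across a fivefold range, and serious oversubtraction would show itself as a negative dip near 145 ppm.

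Next consider spinning sidebands. At 50 MHz, 7 kHz corresponds to 140 ppm, so the strong carbohydrate signals between 60 and 105 ppm put no sidebands in her window. The aromatic carbons lose some intensity to their own sidebands, perhaps a tenth, but both sets are oxygen-bearing ring carbons with similar anisotropies, so the loss largely cancels in the ratio. Neither set carries hydrogen, and multiCP with adequate recycle delays deals with differences in polarization between wood and polymer. Extractives, which could add phenolic signals, have been removed.

Finally, each area represents two carbons per ring, so no conversion factor is needed. A residual area of 3 against a scaled spruce area of 2 means an S/G ratio of 1.5. Spruce has essentially no syringyl units and too few hydroxyphenyl units to change that appreciably.

She can therefore go ahead and, with good confidence, report the area ratios as quantitative estimates of the molar S/G ratios of her twelve powders, with the triplicates giving their precision.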